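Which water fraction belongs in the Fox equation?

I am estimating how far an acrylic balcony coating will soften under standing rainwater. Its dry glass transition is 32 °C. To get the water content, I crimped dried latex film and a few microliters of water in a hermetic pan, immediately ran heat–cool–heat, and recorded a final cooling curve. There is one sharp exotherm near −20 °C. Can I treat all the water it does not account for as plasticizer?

Accepted answer: Remeasure that input before modeling anything. Your film met water only briefly, whereas a puddle sits for days. Despite the cycling, total bound water could be as little as half its soaked value. The lone exotherm also cannot rule out freezing bound water, whose peak may appear only after prolonged wetting.

1. Record a piece's dry mass and leave it in a jar of deionized water for a week. Track the weights of spare pieces to see whether uptake levels off.
2. Weigh it wet and seal it. The gain is total water.
3. Repeat your cycling at 5 °C/min between −60 and 60 °C, and use the final cooling curve.
4. Convert the −20 °C peak and any signal around −40 to −50 °C to masses using the crystallization enthalpy. Supercooled water releases about 290 J/g at −20 °C, so using 334 J/g inflates bound water.
5. Subtract both masses from total water to obtain nonfreezing water, n, in grams per gram of polymer.

For a first estimate, use w = n/(1 + n) in 1/Tg = w/Tg(water) + (1 − w)/Tg(dry), in kelvin. Some nonfreezing water may not plasticize, so check against the soaked film's measured transition.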